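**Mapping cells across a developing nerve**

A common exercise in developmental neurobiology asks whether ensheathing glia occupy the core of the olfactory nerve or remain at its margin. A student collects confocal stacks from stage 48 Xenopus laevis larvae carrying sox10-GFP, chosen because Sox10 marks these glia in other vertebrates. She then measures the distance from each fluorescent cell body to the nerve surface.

Her measurements will wrongly suggest a core without glia. The reporter marks a few round, largely peripheral cells whose identity is unresolved, and anti-GFP does not uncover the rest. She should instead incubate slices with vimentin antibody at 1:250 for two nights at 4°C, stain the nuclei, and measure positions in cross-sections. This reveals about 300 fusiform putative ensheathing cells per nerve, wrapping axon bundles at every depth. Because the evidence is limited and laboratories report mixed results, she should verify the difference in her own line by double labeling.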